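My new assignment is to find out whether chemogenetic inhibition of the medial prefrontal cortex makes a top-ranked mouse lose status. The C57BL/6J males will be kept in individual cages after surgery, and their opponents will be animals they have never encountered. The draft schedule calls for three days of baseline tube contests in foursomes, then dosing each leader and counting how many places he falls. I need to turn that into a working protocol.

These opponents will have no contact outside the tube, and that threatens my baseline. Separately housed strangers often reverse wins across a week of such testing. A leader picked on day three could be merely lucky, and I might credit his fall to inhibition.

Ranks are steadier after a resident-intruder round robin, so I will schedule one first. The evidence is modest and results are mixed across labs, which means I must demonstrate stability here before dosing.

I will draw each foursome from different litters, keeping ages within two weeks and weights within about two grams. They need single housing for about five days beforehand and throughout. Once they have recovered from surgery, every male will visit each of his opponents' cages once, for 30 minutes to 1 hour under dim red light. That comes to twelve encounters in about six days. I will keep weighing them, since weight loss accompanies this protocol.

The baseline then becomes at least seven days of tube tournaments, with two round robins daily and the animals' order reversed in the second. I will update Elo ratings and calculate how well positions persist between round robins and how reliably each pairing gives the same winner. Comparing both scores, across all foursomes, with simulated coin-flip contests will tell me whether the protocol beats chance. Each foursome must also qualify individually by keeping the same order for at least four round robins.

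I cannot save time by choosing whichever male attacks most readily, because attack probability does not track rank. If we also want to know whether the visits helped, I will need some tube-only foursomes over the same period.

I will dose leaders only in qualifying foursomes. The rest stay unranked and undosed while I try another round of encounters and repeat the baseline.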